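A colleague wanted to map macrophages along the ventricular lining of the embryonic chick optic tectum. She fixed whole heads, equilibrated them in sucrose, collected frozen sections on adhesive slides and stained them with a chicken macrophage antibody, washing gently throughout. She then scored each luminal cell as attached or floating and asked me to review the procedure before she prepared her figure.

Mounting secures the wall, but exposed macrophages can still detach and settle on the glass, lowering attached counts and creating false floaters. Whole heads and gentle washes offer no guarantee. She should embed unopened brains in agarose, cut roughly 500 µm vibratome slices, and immediately cover each with more agarose. After setting it under a coverslip, she should remove the coverslip, stain through the gel and count away from the cut faces. Support is limited and comes from mice, so she should check prelabeled chick cells before and after staining.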